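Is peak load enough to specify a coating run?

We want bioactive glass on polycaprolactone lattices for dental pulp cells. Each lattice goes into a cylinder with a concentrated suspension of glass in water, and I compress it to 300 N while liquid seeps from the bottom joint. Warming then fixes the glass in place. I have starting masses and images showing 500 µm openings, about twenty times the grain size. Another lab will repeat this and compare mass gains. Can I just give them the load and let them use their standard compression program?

Give them the crosshead speed too. Standard programs often run at 1–5 mm/min, which can deliver the full load while putting very little powder inside. The likely cause is that seeping joint: a long stroke lets so much water out that the suspension gets too thick to enter even generous openings.

Specify displacement control at 100–200 mm/min, with no slowing near the end, and a stop at the target load. Crush a spare to confirm that 300 N is below yield, then rehearse on another at full speed. Correct any overshoot by setting the stop earlier before you consider slowing down. Both labs should warm the lattices with the packed glass still around them, then cool, sonicate and dry them. Compare (final mass − starting mass)/final mass, and cut one open to inspect its centre.

This advice rests on early observations with PLA and calcium carbonate, and the drainage explanation is unproven. For your glass, try several speeds with identical load and heating, and agree on one beyond which mass gain stops improving.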